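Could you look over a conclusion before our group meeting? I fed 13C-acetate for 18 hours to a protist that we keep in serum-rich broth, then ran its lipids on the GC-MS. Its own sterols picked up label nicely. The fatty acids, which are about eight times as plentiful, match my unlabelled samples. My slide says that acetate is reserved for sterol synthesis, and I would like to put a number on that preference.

That slide could deny fatty acid synthesis that uses just as much acetate as sterol synthesis does. Excess enrichment is tracer carbon divided by pool carbon, so equal incorporation would give your fatty acids roughly an eighth of the sterol excess. Serum can fill that pool without adding any label.

Compare this predicted excess with your control scatter. If they are close, repeat with [1-14C]acetate, which has negligible background. Separate the classes by thin-layer chromatography, divide each band's dpm by the medium's dpm per nmol of acetate, and normalise to time and cell number. Meanwhile, write "below detection".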